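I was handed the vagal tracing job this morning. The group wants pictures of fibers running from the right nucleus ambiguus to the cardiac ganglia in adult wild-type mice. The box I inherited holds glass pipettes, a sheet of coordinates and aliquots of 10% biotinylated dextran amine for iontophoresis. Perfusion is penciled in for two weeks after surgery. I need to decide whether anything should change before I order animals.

This target reminds me that AAV in the ventrolateral medulla can cause sudden toxicity two to three weeks on, which is why people dilute viral reporters about tenfold and inject small volumes. My tracer is a dextran, though, and no virus is involved. Borrowing that dilution would only weaken my labeling. I will keep the 10% solution, deliver it by iontophoresis as planned, and provide the normal care after brainstem surgery. After perfusion, I will detect it with streptavidin and verify the injection site before examining the atria.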